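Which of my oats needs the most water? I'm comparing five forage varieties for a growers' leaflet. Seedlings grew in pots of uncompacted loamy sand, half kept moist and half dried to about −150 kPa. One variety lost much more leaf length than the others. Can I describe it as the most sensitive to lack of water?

First push a small penetrometer into your moist and dry pots. Even uncompacted loamy sand can roughly triple in strength, reaching 1 MPa by −200 kPa. About 0.75 MPa stunts wheat with plenty of water, so you may have ranked tolerance of hard soil.

That evidence is indirect, and oats may differ. Check by growing your varieties in wet sand, with and without a surface load, and comparing proportional leaf losses. If the same variety suffers most, suspect root impedance. Meanwhile, write "sensitive to moderate soil drying, possibly through hardening".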